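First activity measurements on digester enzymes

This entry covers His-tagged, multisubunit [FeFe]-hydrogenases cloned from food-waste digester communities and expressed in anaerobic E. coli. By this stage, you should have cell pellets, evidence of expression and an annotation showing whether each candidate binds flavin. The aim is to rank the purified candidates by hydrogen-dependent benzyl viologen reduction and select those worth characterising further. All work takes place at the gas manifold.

1. Choose sonication. Detergent cocktails are convenient for screening, but they can remove nearly all activity without preventing purification, so you could discard a good candidate.
2. Saturate buffers with nitrogen and flush samples with argon, because this can protect the enzyme without a glovebox.
3. Per litre of culture, add about 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole and 1 mM DTT, plus lysozyme and DNase I. Include 2 mM FMN for flavoproteins. The additives may account for part of the benefit.
4. Sonicate at about 20% amplitude, cycling 5 seconds on and off, until protein release levels out. Submerge the tip and stay below 10 °C to limit aeration and heating.
5. Centrifuge cold and sealed, then purify promptly on nickel resin. Assay extract and eluate per milligram to locate losses.
6. Check resin tolerance, then test with and without fresh dithionite, which reportedly prolongs some hydrogenases' activity.
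7. Before adopting detergent, compare both methods on one pellet with matched additives, because this default derives from one enzyme and tolerance varies.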